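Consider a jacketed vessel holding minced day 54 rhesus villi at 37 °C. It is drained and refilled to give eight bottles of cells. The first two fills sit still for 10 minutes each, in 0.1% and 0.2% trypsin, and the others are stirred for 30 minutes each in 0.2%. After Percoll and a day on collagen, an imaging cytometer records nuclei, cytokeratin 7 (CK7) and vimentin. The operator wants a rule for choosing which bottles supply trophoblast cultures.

The tissue stays behind at every draining, so each bottle samples a different interval of mild digestion. Bottles 1–3 cover minutes 0–50, and bottles 4–8 cover minutes 50–200.

Choosing the first bottles assumes that trophoblasts detach promptly and stroma follows. If trypsin instead clears surface material before slowly freeing cytotrophoblasts, the useful cells arrive late. That mechanism is untested, but late fractions can be far more plentiful and about twice as pure, with few vimentin-only cells after Percoll and plating.

To locate them, let N count nuclei, C count CK7-positive cells and D count cells carrying both markers. The desired CK7-positive, vimentin-negative count T satisfies C = T + D. Purity is therefore 100 × (C − D) / N. A CK7-only gate overstates it by 100 × D / N, which can be around fifty points in early material.

The rule is to combine bottles reaching 90% with good yield, attachment and thaw recovery, expecting these to be 4–8. The exact boundary is uncertain, so verify each bottle when commissioning the vessel.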